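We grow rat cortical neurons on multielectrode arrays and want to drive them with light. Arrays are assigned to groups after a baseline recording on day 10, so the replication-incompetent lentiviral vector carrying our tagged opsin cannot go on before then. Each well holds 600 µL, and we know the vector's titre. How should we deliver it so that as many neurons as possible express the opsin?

Add fresh bovine testicular hyaluronidase with the vector, at a final 30 U/mL, and leave both for at least 48 hours.

This follows from what makes a neuron light-sensitive. It must express the opsin, which requires a particle to reach its membrane. On electrodes, as on glass, maturing neurons surround themselves with a hyaluronan-rich mesh whose pores can be narrower than the particle. Vector alone therefore appears to miss neurons it could otherwise transduce. Digesting the mesh should improve access, and it avoids the toxicity of Polybrene.

A stock forming one-third of the volume must be threefold concentrated, so prepare 90 U/mL in complete medium that day. Leave 400 µL of conditioned medium minus the vector volume, add 200 µL of warm stock, then add vector. Assess expression after seven days.

Hyaluronan also influences synapses, so treat all experimental groups alike and compare firing on spare arrays at 0, 10 and 30 U/mL. Reduce or omit the enzyme if activity shifts. Evidence is limited, so confirm coverage by staining sister cultures for NeuN.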